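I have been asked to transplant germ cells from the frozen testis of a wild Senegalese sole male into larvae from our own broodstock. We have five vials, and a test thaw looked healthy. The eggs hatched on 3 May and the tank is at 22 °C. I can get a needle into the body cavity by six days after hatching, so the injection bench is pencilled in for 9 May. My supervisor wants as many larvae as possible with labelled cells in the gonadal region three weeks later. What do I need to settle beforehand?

The date needs changing. I picked it because very young larvae have immature immunity, but that alone does not make them good recipients. Sole incorporate these cells best as metamorphosis begins. I can expect roughly a quarter to be positive if I inject then, against about one in ten or fewer if I go much earlier or later. The gonad may be receptive only briefly, though the mechanism is unproven.

At 22 °C that means day 10, so I will book 13 May. From the 10th I will measure a few larvae each morning, looking for a length near 5.2 mm and the first signs of metamorphosis. An eye starting to shift is fine, but I will leave out fully settled fish. The vials stay frozen until the larvae are ready.

I also need uninjected siblings to show background deaths and autofluorescence. After three weeks I will report positives divided by larvae examined, with survival listed separately. The evidence for the exact day is thin, so I will log the stage of each batch and see whether slightly earlier or later ones do better here.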